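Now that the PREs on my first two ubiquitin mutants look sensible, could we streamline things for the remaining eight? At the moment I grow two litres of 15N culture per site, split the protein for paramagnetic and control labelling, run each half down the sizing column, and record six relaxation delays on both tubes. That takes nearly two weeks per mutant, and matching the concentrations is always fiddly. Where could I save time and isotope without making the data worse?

Yes. The biggest saving is to make one sample per mutant, record it paramagnetic, then reduce it in the same tube. Assuming your label is a nitroxide, add about five equivalents of sodium ascorbate from a fresh, pH-matched 100 to 200 mM stock. Allow a few hours, and start the control once the nearest peaks have stopped recovering in quick HSQCs. That halves the protein and removes concentration matching. If you use a metal tag, keep separate controls, but rates don't require exactly matched concentrations.

Next, drop to two relaxation delays, one as short as possible and the other about 10 to 20 ms later, interleaved and with more scans each. Test this for free by reanalysing your first two mutants using just two of the six points. Also reduce one existing paramagnetic sample and compare it with its control. If both agree within error, switch over.

A 500 µL sample at 0.2 mM needs under 1 mg of ubiquitin, and staying that dilute also limits intermolecular PREs. At typical yields, 250 to 500 mL of minimal medium with 1 g/L labelled ammonium chloride is ample. Scale from your own recovery, aiming for about 3 mg so that you have a spare.

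Keep one sizing run before labelling if purity requires it, and replace the later runs with desalting. Remove reductant immediately before adding tenfold label, then desalt twice, because leftover free nitroxide broadens surface amides. Keep the intact mass check for every mutant too, as two delays cannot reveal the uneven decay caused by incomplete labelling.

Finally, grow and purify four mutants in parallel, freeze them unlabelled, and label each just before its slot. All eight should be feasible in four to five weeks, spectrometer permitting. Return to a separate control and six delays only for a site that reduces poorly or gives odd rates.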